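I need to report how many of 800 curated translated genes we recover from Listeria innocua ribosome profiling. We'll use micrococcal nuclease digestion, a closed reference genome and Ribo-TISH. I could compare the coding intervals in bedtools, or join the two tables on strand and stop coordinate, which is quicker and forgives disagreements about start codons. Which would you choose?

Consider how much disagreement the join forgives: it puts no limit on where the other end lies. A tolerance meant for small errors, if left unbounded, also admits answers with nearly everything missing. That does little harm when a method usually gets the extent right, and a great deal when it habitually falls short.

Ribo-TISH does fall short on bacterial data, where its calls are mostly short fragments nested within genes. Weak three-nucleotide periodicity may contribute. A call covering the last 60 bases of a 1,200-base gene, in frame, would join perfectly while omitting 95% of it. Your sensitivity would come out too high, and readers would assume that those genes had been delineated.

Use the intervals, because a shared stop doesn't show that a gene was recovered. You must set the overlap, though, since the bedtools default accepts a single base:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b orfs.bed | wc -l`

Divide by 800. This asks the gene and one prediction to cover at least 70% of each other, a convention that still allows moderately different starts. Repeat with `-f 0.01` and `-f 0.9`, and report all three. Similar values suggest that lengths are about right. If there is a steep fall, open the genes that pass only the loose setting in a browser and look for truncated calls.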